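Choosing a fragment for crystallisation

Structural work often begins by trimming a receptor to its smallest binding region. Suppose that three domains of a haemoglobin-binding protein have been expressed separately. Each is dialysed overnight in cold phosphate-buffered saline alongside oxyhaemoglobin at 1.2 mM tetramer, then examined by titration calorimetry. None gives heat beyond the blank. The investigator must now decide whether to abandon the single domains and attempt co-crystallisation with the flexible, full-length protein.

These traces cannot yet eliminate any domain. Without a reductant, overnight dialysis of millimolar oxyhaemoglobin can erase a real interaction even at 4 °C, probably by oxidising the contact surfaces. Prepare all the proteins afresh, include fresh 1 mM β-mercaptoethanol throughout dialysis, and remeasure against a haemoglobin-into-dialysate blank. For domains that need disulphides, omit reductant, gel-filter both partners, and promptly titrate 600–800 μM domain into 20–40 μM haemoglobin with a matching blank. Support for this precaution is narrow, so check old and new haemoglobin with an established binder before choosing constructs.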